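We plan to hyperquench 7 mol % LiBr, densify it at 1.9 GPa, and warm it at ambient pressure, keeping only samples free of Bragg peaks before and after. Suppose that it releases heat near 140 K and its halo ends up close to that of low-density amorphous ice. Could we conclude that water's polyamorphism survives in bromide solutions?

Most referees would suspect crystallization, but your screen for Bragg peaks answers them.

My concern is that you would be inferring a route from a destination. Glass frozen into a compact arrangement tends to open out once it becomes mobile, even with no second phase to enter. Hyperquenched LiCl at similar concentrations probably imitates water this way. Your bromide may too, in which case you would be claiming a transition that isn't there. Even the chloride results differ among groups, so this needs testing.

For now, report the shift and leave the mechanism provisional. Then pressure-anneal the glass alongside pure water and a concentrated LiBr reference. Scan just past the exotherm, anneal (try 128 K for 30 minutes), cool and rescan. Your claim needs a separate, lower glass transition in the dense state. If both scans share one large transition like the reference's, favour relaxation, but don't decide from the second scan only. Cross-check with patterns every 2 K, where polyamorphism should give a jump with two coexisting halos.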